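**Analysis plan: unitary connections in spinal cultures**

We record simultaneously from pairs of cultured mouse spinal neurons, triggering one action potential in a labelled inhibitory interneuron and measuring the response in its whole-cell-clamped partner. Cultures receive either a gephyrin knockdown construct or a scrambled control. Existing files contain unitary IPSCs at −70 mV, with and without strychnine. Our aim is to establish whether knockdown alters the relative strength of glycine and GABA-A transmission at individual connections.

Relative strength will be assessed from slope conductances measured at every connection. Sharing a presynaptic axon and a dialysed target does not ensure a shared reversal. The two IPSC components can change sign 10–15 mV apart, at potentials up to some 30 mV below that expected for chloride. A component reversing near −70 mV would look weak however many receptors opened.

1. We will clamp the target with a caesium and QX-314 solution and move it through −105 to +15 mV in shuffled 10 mV increments. The presynaptic spike will fall 600 ms into each 800 ms command. Sweeps will be 10 seconds apart, with at least four per level, and release failures will stay in the averages.
2. We will obtain a second family in strychnine and a third after adding gabazine, which should leave no response. Pairs showing rundown before drug application will be excluded, since subtraction would count that loss as glycine.
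3. We will remove background current using a cubic fit to the neighbouring baseline, leaving out the 100 ms or so containing the IPSC, and then average 4–20 ms after the spike.
4. We will assign each point the voltage V = V_command − V_junction − I_total × R_uncompensated.
5. We will draw splines through each family, treating the strychnine-resistant curve as GABA-A and the strychnine-sensitive difference, at the same V, as glycine.
6. We will extract both zero crossings and both gradients at −60 mV. The GABA gradient divided by the summed gradients will be compared between treatments, with culture batch included in the model.

Pairs too fragile for this protocol will be tested at +30 mV and reported separately as approximations. All estimates refer to single spikes and the stated window, and may underrepresent distal contacts.

Reversal differences have not been found consistently and may be absent in culture. We will check both treatment groups, and retain the existing amplitude ratios if the crossings coincide.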